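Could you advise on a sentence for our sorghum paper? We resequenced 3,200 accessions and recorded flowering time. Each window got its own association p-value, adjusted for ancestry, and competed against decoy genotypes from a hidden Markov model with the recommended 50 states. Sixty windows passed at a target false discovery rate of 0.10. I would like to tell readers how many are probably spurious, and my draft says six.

Hold off on six. With marginal p-values, hidden Markov decoys, known as knockoffs, can admit more errors than the target allows, among common and rare variants alike. The suspected reason is that real null windows pick up more signal from linked causes than their decoys do. Here is my plan.

First, test your generator and score as a pair. Plant realistic causal effects in your accessions' genotypes to make hundreds of traits. Analyze each completely, record the share of selections containing no planted variant (zero if nothing passes), and take the mean. Shuffling flowering times would miss the problem by erasing the signal that leaks.

Second, rebuild the decoys by sequential regression, which holds the target better with this score. Group tightly linked variants, predict each dosage in turn from nearby correlated variants outside its group and their existing knockoffs, and add shuffled residuals to the predictions. Make five sets jointly, rescan, and repeat the check.

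If rerunning is impossible, publish the simulated rate, or call 0.10 nominal and say the true rate may be higher. No general correction factor is available.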